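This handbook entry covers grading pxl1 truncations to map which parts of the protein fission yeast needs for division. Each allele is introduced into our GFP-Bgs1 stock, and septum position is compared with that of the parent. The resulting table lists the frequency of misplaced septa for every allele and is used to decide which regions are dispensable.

These scores reflect both the allele and GFP-Bgs1, which partly rescues cells lacking Pxl1. A damaging truncation could therefore look nearly harmless.

1. Rebuild the alleles with untagged Bgs1, including wild type and pxl1Δ, because an already normal tagged parent cannot reveal rescue.
2. Stain with Calcofluor White, so that scoring needs no fusion.
3. Grade alleles by the fraction of septa displaced over 10% of cell length in untagged cells, because rescue may vary between alleles.
4. Call no region dispensable from tagged scores alone, since they may understate its contribution.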